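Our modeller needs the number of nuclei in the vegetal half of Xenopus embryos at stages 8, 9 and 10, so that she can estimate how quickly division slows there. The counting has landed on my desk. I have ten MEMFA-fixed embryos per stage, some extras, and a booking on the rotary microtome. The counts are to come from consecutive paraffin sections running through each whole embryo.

Every hole in the yolk means uncounted nuclei, so clearing deserves my attention first. My instinct is to keep xylene brief to avoid brittleness, but abundant yolk is a reason to extend it: overnight treatment reportedly improves cutting at these stages.

Following 24 hours in 70% ethanol, I will use absolute ethanol for one hour, absolute isopropanol for another, **pure xylene for 12–16 hours**, and 65°C paraffin for one hour. Since the support is anecdotal, I will run the extras ahead and see whether their vegetal halves stay whole.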